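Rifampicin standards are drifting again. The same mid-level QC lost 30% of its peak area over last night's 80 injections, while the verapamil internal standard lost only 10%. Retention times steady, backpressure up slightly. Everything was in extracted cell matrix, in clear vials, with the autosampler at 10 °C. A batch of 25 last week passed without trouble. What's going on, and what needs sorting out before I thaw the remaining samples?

Most likely rifampicin is degrading in the vials, with some source fouling on top. Verapamil's 10% loss probably reflects instrument drift, leaving about a 22% fall in the ratio that it cannot correct. Last week's run may simply have been too short to show it.

First, inject last night's QC beside a freshly extracted QC and a fresh neat standard. If only the old QC has a low ratio, it's degradation. If the fresh QC is low but the neat standard is normal, suspect matrix suppression. If everything is low, suspect the source.

1. Stabilise the extracts. Rifampicin oxidises to its quinone and is sensitive to light and acid. Add fresh ascorbic acid to the extraction solvent, starting around 0.1 to 0.5 mg/mL, use amber vials and set the autosampler to 4 °C. Keep formic acid out of the vials, and make standards from fresh stock.
2. Reduce the matrix buildup suggested by the rising pressure. Clean the source inlet, replace the guard column, spin extracts at about 16,000 g for ten minutes, divert the solvent front to waste and extend the high-organic wash.
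3. Switch to deuterated rifampicin if you can, added at extraction, because it tracks both degradation and suppression. Rifapentine is a reasonable second choice, though its stability also needs checking.

Before thawing anything, run spiked matrix for the full batch duration, comparing old and new conditions. I'd want QCs within 15% of nominal with no steady trend. If they still drift, return to batches of 25, keeping the remaining samples at −80 °C until needed. Either way, randomise the order, inject a QC every ten samples and calibrate at both ends.

From last night, keep only results bracketed by passing QCs, and repeat the rest from frozen material, since reinjection won't recover degraded compound.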